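A week after a one-day dose of bafilomycin, chemotherapy-treated cells can remain swollen and arrested, yet scarcely take the usual blue stain for senescence. The drug has probably disabled the enzyme that makes the colour, so the cells seem to have been cleared.

Similarly, bright calcein staining in miniature gut cultures is taken to mean that a pump expels little dye. Cultures from microbe-colonised animals may instead be brighter because their enzymes activate more of it. Each comparison trusts a signal-making step that the treatment appears to disturb.

Consider this booking request for our Raman microscope.

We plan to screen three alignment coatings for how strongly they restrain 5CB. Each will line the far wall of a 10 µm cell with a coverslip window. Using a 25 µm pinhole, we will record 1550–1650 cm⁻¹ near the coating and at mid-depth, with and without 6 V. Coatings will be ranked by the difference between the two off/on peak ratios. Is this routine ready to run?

We would ask for one change. The signal depends on a focus formed inside the material being switched, and an intervention that disturbs signal generation can pass for a real response. The focus corresponds to the enzymes above, although the disturbance here is physical and well established. Switching changes the refractive index, so the sampled volume shifts and distorts by a depth-dependent amount. Extra light loss near the coating would make it seem less restraining, and extra collection would do the opposite. Your ranking could largely reflect optics.

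You can keep your assay, provided that you widen the spectral window to include 625 cm⁻¹. Rotate the polarisation on a uniformly aligned, untwisted cell to confirm that this band stays constant while the 1605 cm⁻¹ band oscillates. Then polarise along the alignment direction and divide the 1605 cm⁻¹ intensity by the 625 cm⁻¹ intensity in every spectrum. Form off/on ratios from these quotients, and rank coatings only on depth differences that exceed the propagated noise.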